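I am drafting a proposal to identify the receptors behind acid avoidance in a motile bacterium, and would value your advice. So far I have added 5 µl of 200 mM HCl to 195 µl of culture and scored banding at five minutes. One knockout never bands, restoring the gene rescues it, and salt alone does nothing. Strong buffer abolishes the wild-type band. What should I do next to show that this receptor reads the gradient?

Test whether that knockout flees acid when the surrounding pH stays put. Your addition mixes to 5 mM, which may acidify the whole culture, and none of your controls separates that from the gradient.

1. Titrate fresh and spent medium to 5 mM acid and read the pH.
2. Release 25–100 mM HCl from a microinjection needle into 270 µl, starting near 0.4 picoliters per minute, without pushing cells around.
3. Capture 30 frames per second, covering five seconds before insertion and 10–30 seconds after. Include wild type and a motile strain incapable of chemotaxis.
4. Count swimming tracks in background-subtracted 0.2-second projections, normalized to the pre-insertion mean. Use at least three movies per strain and test strain by time with repeated-measures ANOVA.
5. Repeat with receptors deleted in combination, because overlapping sensors mask each other's loss.

Prompt escape would mean your receptor is dispensable for fleeing this gradient. Such disagreement is documented in only one species, so your candidate may survive. Meanwhile, claim only that it is needed for band formation after bulk acid addition.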